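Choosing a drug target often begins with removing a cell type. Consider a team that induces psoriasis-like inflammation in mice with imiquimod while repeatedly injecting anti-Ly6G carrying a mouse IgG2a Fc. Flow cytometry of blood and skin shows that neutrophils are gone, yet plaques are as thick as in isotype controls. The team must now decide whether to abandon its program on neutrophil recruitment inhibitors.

Plaque thickness reflects every cell present, and murinized anti-Ly6G can raise monocytes while eliminating neutrophils. Extra monocytes could conceal a benefit. Evidence for the rise is limited, so check before abandoning the target. Divide absolute monocyte counts in depleted mice by those in inflamed isotype controls, for both blood and skin, with confidence intervals. If counts rose, repeat with another regimen, such as the less efficient rat 1A8, verifying stable monocytes. Unchanged plaques under both regimens argue against the target, provided both substantially reduced skin neutrophils.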